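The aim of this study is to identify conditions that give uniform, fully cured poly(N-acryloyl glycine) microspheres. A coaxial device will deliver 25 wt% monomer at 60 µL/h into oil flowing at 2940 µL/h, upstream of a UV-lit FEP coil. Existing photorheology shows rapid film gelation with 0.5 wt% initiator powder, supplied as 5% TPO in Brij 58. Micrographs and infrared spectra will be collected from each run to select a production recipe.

The initiator powder is 95% surfactant. Even a fifth of the film loading can lower interfacial tension enough to push dripping toward jetting, so varying only the flows could leave every run broadly distributed.

We will therefore screen films downward in tenfold steps, from 0.1 to 0.001 wt% powder, and take the lowest reliably gelling loading into the device. The default is 0.001 wt%, dosed as 10 mg of a 0.1 wt% stock per gram of aqueous phase. Monomer will stay at 25 wt%, near pH 3 and free of calcium.

At the total flow of 3.0 mL/h, an illuminated volume of 1.0 mL will provide 20 minutes. We will enlarge it if ten film gel times exceed that.

For each run, we will size about 100 particles in oil, require a coefficient of variation below 10%, and assess conversion by FTIR. Small, variable particles will prompt less powder or slower flow. Incomplete curing will prompt longer exposure before any extra initiator. The loading at which uniformity fails is unknown, so any increase will require fresh sizing.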